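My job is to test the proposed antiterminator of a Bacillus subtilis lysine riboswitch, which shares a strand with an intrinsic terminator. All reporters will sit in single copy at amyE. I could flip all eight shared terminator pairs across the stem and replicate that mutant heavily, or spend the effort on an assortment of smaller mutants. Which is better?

Copy number would be the usual worry, but single-copy integration disposes of it. What bothers me is rebuilding a part that has two jobs, since the job I mean to spare may fail too. The S94A mutation, used to separate the regulator YAP from its partner TEAD, also loosens a second partner, SRF, and so gets TEAD wrongly credited.

Here the unintended casualty would be termination, giving a bright mutant that seems to refute the antiterminator. For this switch that's only a suspicion. But in a purine riboswitch, four loop-end flips can cause leakage, for unknown reasons, with pairing, GC content and U-tract all preserved.

I'll take the smaller mutants, accumulating single flips from either end of the shared segment. Each, like the wild type, gets a twin without the aptamer or upstream antiterminator strand. Only mutants whose twins terminate normally will count as tests of the model.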